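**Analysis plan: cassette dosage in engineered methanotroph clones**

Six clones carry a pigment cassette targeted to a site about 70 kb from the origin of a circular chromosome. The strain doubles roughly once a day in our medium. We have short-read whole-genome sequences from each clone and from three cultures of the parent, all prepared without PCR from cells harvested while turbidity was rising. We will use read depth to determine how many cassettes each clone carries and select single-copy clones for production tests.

**Rationale.** Cassette depth will be divided by the depth of neighboring sequence. The usual denominator, genome-wide median depth, is unsuitable because partly replicated chromosomes contribute extra reads near the origin. For replication time C and doubling time τ, origin depth is about 2^(C/τ) times terminus depth and 2^(C/2τ) times the median. A daylong doubling time does not guarantee a small effect, since replication may also be slow. If it occupies two-thirds of a doubling time, one cassette will read about 1.6 against the terminus and 1.25 against the median.

**Steps.**

1. We will map reads to the parent genome plus the cassette and vector backbone, masking repeats and any cassette sequence shared with the host.
2. We will define the local reference as single-copy sequence within 10 kb of the insertion, outside the homology arms and absent from the vector.
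3. We will report copy number as mean cassette depth divided by mean local reference depth, after checking for GC-related coverage differences.
4. In each parent culture, we will divide depth at the native insertion site by local reference depth. These values will establish the single-copy baseline and its scatter.
5. We will measure positional bias as local reference depth divided by terminus-region depth in every parent and clone. No assumed fork speed will be used.
6. Any cassette/terminus ratio we report will be divided by the bias from that same extract, because harvests may differ.

**Decisions.** A local ratio within the parent range, with similar positional bias in clone and parent, will support one copy. Reproducibly higher ratios will prompt a search for backbone reads and additional junctions. Long reads across the locus will confirm the structure.

**Uncertainty.** Replication times are poorly known for many slow growers. We will plot parent depth along the chromosome and check for a smooth decline from origin to terminus.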